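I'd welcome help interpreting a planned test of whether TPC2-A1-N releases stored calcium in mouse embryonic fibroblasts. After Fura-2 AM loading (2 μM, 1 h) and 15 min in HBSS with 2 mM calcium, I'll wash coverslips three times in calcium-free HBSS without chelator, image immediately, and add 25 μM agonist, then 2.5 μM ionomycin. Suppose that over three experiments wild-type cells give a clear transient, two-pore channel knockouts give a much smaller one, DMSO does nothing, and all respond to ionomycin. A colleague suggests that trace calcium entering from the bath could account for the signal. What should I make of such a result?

Your colleague is right that buffer without chelator retains some calcium, typically a few to perhaps ten or twenty micromolar. That still exceeds the resting cytosolic level, so what matters is how much could enter. Three washes should leave the bath at roughly a hundredth or less of its original 2 mM, and entry through calcium channels falls steeply over that range. Store-operated entry, for example, is normally barely detectable with Fura-2 under these conditions, which is why people add calcium back to measure it. Internal stores hold hundreds of micromolar, and imaging immediately gives them little time to run down.

The controls fit release as well. The flat DMSO trace excludes an addition artefact, and the ionomycin responses indicate that both genotypes have working dye and releasable calcium. The much smaller knockout response ties most of the signal to two-pore channels.

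Trace influx is very unlikely to account for a clear transient here. I would conclude that TPC2-A1-N releases calcium from intracellular stores, largely through a mechanism requiring two-pore channels.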